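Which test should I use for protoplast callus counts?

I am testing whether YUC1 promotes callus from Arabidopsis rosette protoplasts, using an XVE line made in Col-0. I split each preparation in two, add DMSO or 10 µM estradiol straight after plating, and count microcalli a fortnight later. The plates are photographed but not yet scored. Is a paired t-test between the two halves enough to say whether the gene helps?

Both halves carry the transgene, so neither is guaranteed to lack extra YUC1. XVE can leak enough to increase callus by itself, while heavy induction can lose that benefit. Your test could show nothing, or a decrease, even though the gene helps.

Rerun with Col-0 prepared alongside at the same density. Keep an untreated well per genotype, and give the others vehicle, 0.1, 1 or 5 µM estradiol, holding DMSO at 0.1%. Treat one set at plating and another shortly before division starts, often day 4, which can be more effective. Those settings have narrow support, so check when your own cells divide.

Score calli per plated protoplast at day 14 in three separate preparations. With preparation as a block, compare the line directly with Col-0 under each treatment, especially untreated and vehicle, and adjust for multiple testing.

Also quantify YUC1 transcript. If your DMSO cultures exceed Col-0 in both expression and callus, regard them as your lowest dose and confirm with another insertion line. If they match in both, your paired test stands.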